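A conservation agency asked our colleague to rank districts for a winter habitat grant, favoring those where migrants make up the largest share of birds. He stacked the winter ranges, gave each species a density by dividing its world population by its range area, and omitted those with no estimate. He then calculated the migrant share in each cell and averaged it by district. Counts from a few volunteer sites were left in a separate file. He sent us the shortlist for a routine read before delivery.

The shortlist should wait, because it depends on weights that may scramble the ranking. A range-wide density says little about how many birds winter in one district, and a single very numerous species can set the share even where it seldom occurs. Treating species equally usually follows counted shares as well or better. It is biased only to the extent that migrants are locally more or less abundant per species than other birds.

He should restore the omitted species and recalculate each cell as the number of full migrant species divided by all species present, keeping nomads and altitudinal migrants in their own categories.

The volunteer file can then settle the choice, which matters because the supporting evidence is mostly North American. Within sites, he should test whether log abundance differs by movement category. At widely spaced sites, he should regress each map on the migrants' share of effort-corrected counts, using matching species sets, and inspect R² and slope. Unless his original weights do better, the ranking should come from the equal-weight map. The agency should also avoid a fixed percentage cutoff, since the highest shares will probably be underestimated.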